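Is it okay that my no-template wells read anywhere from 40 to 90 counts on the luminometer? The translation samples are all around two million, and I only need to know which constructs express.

Yes, that's fine. A spread of 40 to 90 counts is ordinary background noise, and your samples are more than 20,000 times above even the highest blank. You can score every construct reading around two million as expressing and carry on.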